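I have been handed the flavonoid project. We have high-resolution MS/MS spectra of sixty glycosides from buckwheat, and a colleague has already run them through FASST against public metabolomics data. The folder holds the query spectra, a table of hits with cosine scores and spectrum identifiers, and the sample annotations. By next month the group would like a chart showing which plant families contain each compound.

I could filter the score column and start plotting, but what does that score measure? FASST compares simplified spectra, which probably hides peaks that argue against a match. Many of my glycosides share a strong aglycone fragment, so the counts could be several times too high. Viewing a few mirror plots would leave nearly all those errors in place. What I have is a candidate list.

First I need the original spectrum behind every row, fetched by its universal spectrum identifier. Anything I cannot fetch gets set aside.

Then comes the work that matters most, which is scoring every pair again with unfiltered peaks. I will pair them one-to-one within 0.02 Da, scale both sets of intensities alike, and compute Σ(aᵢbᵢ)/√(Σa² × Σb²). Only paired peaks go on top, but all peaks go underneath, so unexplained signal costs something.

I will start by requiring a cosine above 0.7 and three or more matched ions, then adjust after viewing borderline mirror plots. Sodium adducts with just two ions need my own eyes. I will also log the surviving fraction per query, since I cannot predict the losses or assume one correction fits all.

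How ambiguous is the remainder? I will search our sixty spectra against established libraries at the same cutoffs, ignoring putative entries, and label matches as the same compound, an equivalent ion, an isomer or a different structure. The share of retained hits whose query matches either of the last two is a lower bound on ambiguity. It covers only known structures, so I cannot call it a false discovery rate.

Only then will I attach plant families, count distinct samples and label the chart accordingly. I will compare it with the uncorrected version and check whether it follows instrument type.

Noisy spectra can fail, so blanks will not prove absence. Matches we build on will need standards run under identical conditions.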